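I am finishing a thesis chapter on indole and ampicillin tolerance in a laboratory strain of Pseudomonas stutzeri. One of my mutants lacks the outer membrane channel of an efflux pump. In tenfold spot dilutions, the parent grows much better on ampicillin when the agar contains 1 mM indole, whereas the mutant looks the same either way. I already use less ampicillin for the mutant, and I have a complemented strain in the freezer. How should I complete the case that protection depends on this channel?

Run an indole concentration series on the parent, mutant and complemented strain before you claim dependence. The dose that suits the parent may miss the mutant's protective range altogether. One unproven explanation is that indole both triggers defences and stresses cells near 1 mM, and that losing a pump alters the balance.

Begin by confirming an ampicillin dose for each strain that cuts growth sharply, and about equally, without indole. Pour that dose and an ampicillin-free control at 0, 0.1, 0.25, 0.5 and 1 mM indole, making ten plates per strain. Watch the low end closely, as efflux mutants may need less. That expectation rests on qualitative observations, largely in P. aeruginosa, so let your curves determine the direction. If nothing protects, go down to 0.05 mM and up to 2 mM where growth allows, and bracket the ampicillin dose.

Keep the concentrations in separate enclosures, or indole vapour will protect your controls. Fix the reading time, for example at 24 hours, because small amounts can be consumed within hours. Stay with agar spots, as broth MICs may miss the effect.

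With N(a,i) as the viable count at ampicillin dose a and indole dose i, calculate:

P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)]

Record empty spots as detection limits and note where indole alone reduces growth. Pick any patchy survivors, grow them without either compound, and test them again to see whether they are simply resistant.

Finally, overlay the curves. If the mutant is reproducibly protected anywhere, the channel is not strictly required. A peak that moves sideways points to an altered effective dose, while one that shrinks points to a contribution. Claim a requirement, limited to your tested range, only if the curve is flat across tolerated doses and complementation restores it. Until then, write that protection was not detected at 1 mM.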